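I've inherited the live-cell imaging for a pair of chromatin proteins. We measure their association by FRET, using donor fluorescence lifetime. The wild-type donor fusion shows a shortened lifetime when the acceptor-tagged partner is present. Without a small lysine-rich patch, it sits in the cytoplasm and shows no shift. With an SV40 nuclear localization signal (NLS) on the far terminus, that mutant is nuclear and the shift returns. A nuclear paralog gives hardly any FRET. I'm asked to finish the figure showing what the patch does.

It is tempting to label the patch "import only", but the rescue construct has lost one basic motif and gained another. If the partner accepts either, I would see this same recovery even if the patch normally helps it bind. Putting the signal at the far end doesn't protect me, because distance along a flexible chain need not mean distance in space. Measuring lifetimes leaves that ambiguity intact, since it lies in the construct.

I need to alter the native patch while keeping its own import working. Turning it all into alanines would just send me back to needing a rescue.

1. I'll align it to the four-residue core of a classical monopartite NLS. Importin relies on the basic first, second and fourth residues and cares least about the third. If the signal proves bipartite or nonclassical, I must find its tolerant positions first.
2. I'll make two substitutions at position three, with no added NLS. One will be alanine and the other milder, using the paralog's third residue if it differs.
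3. I'll confirm that each mutant is nuclear, then compare lifetimes with wild type and the deletion, using donor-only controls and similar acceptor levels. Co-immunoprecipitation will provide a check, because FRET also depends on geometry.
4. I'll convert each candidate NLS in the paralog into our motif, one at a time, and verify unchanged localization. A gain would strengthen the case. No gain would say little, as a neighboring folded domain could block access.

A nuclear mutant that loses association implicates the patch beyond import, without proving direct contact. If both still associate, I learn only that those changes are tolerated, since the basic residues could do both jobs.

The evidence behind this worry is limited to qualitative co-immunoprecipitation, and mimicry itself is untested. Until my mutants are measured, the legend will say that the binding role is unresolved.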